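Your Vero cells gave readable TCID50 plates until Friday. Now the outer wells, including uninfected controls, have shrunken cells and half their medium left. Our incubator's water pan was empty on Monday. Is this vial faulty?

The vial is very unlikely to be at fault. Your outer wells have almost certainly evaporated because the water pan ran dry. They lose water first, which concentrates the salts in the medium and shrinks the cells, infected or not. A bad vial wouldn't single out the edge of a plate.

To confirm it, compare the volume and cells in a central uninfected well with an outer one, then look at your stock flask. If the center and flask look healthy, keep using these cells.

Clean the pan, refill it with warm sterile distilled water and let the humidity recover overnight. Check that the door seals and that temperature and CO2 are on target, since some CO2 sensors misread in dry air. It's also worth warning anyone else who had plates in over the weekend.

I'd repeat the affected titrations from a fresh virus aliquot. Osmotic damage can pass for cytopathic effect, and topping up won't make those wells reliable again. If the inner wells kept their volume, include healthy controls and span the endpoint, you can treat that titer as provisional.

For the next run, fill the 36 perimeter wells with 200 µL of sterile PBS and use the inner 60 for the assay, controls included. Aim for 150 to 200 µL per assay well and keep the plates toward the back, away from the fan. If you need all 96 wells, use a breathable seal or a loosely lidded box with damp sterile towels. Include a virus stock of known titer to show that the assay is back to normal.

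Should the edges still dry out with a full pan, suspect the door gasket or frequent opening, and try another incubator. Thaw a new vial only if the stock flask also looks poor and hasn't recovered after fresh medium and a passage, and test for mycoplasma at that point. A pan check every Friday should prevent a repeat.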